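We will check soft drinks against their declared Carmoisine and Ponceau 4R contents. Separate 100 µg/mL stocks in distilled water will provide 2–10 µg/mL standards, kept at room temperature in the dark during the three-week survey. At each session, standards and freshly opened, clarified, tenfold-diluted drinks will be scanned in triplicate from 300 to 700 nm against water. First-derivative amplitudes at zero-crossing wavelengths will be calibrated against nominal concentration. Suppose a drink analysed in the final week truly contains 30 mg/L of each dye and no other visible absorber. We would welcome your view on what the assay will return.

Let's follow the drink through first. Tenfold dilution takes 30 mg/L to 3 µg/mL of each dye, inside our calibration range and at roughly 0.1 absorbance per dye in a 1 cm cell. Absorbances add and differentiation is linear, so at one dye's zero crossing we read only the other. The visible bands overlap closely, which means we should locate those crossings from each session's single-dye standards, but the separation itself is sound.

Now we have three-week-old standards being compared with a fresh drink, so we should ask whether they have faded. If they lost a fraction of their colour, our calibration slope would fall and the drink would read high. A 10% loss would turn 30 into about 33 mg/L, and we would need about 5% loss to stand out from ordinary assay error.

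What could cause that much? These sulfonated azo dyes are vulnerable to strong light, reducing agents such as ascorbate or sulfite, strong oxidants and substantial microbial growth. Our standards are in distilled water in the dark, with no added reductant and almost nothing to feed microbes. The dyes do not hydrolyse appreciably under these conditions, and their high solubility and negative charge keep losses to glass small. In stoppered vessels, we would expect a change of perhaps a percent or two at most, which would move our answer by well under 1 mg/L. Comparing raw standard absorbances between the first and last sessions would show this at no extra cost.

So we should expect about 3 µg/mL of each dye in the cuvette and a reported value close to 30 mg/L for both Carmoisine and Ponceau 4R, with a rough uncertainty of 1–2 mg/L. The final-week result should be as usable for checking the declaration as one from the first week.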